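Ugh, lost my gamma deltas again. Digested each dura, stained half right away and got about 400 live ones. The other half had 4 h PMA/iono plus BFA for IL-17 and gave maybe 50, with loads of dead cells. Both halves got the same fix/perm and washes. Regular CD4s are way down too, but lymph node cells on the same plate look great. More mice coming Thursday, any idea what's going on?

The stimulation is most likely killing cells already stressed by digestion, which fits the CD4 loss and healthy nodes. For Thursday, stimulate each dura whole and digest afterwards:

1. Stimulate for 4 h with 20 ng/mL PMA, 1 µg/mL ionomycin and BFA, in RPMI with 10% FCS and 50 µM 2-mercaptoethanol.
2. Limit digestion to 20 to 30 minutes with DNase, keeping BFA in because its block is reversible. Wash twice, since leftover enzyme keeps working.
3. Stain CD3 and TCRγδ after permeabilization too, because receptor downregulation can hide survivors.

The gain may vary, so compare both orders on a few matched duras, alongside immediate staining and BFA alone, using counting beads. If only stimulated cells still crash, halve the ionomycin and shorten to 3 h. If BFA-only cultures crash too, soften the digest and add labeled splenocytes as carriers. Keep stimulating nodes as suspensions.

Failing that, stain fresh for CD44 high, CD27 negative gamma deltas as a proxy for IL-17 producers.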